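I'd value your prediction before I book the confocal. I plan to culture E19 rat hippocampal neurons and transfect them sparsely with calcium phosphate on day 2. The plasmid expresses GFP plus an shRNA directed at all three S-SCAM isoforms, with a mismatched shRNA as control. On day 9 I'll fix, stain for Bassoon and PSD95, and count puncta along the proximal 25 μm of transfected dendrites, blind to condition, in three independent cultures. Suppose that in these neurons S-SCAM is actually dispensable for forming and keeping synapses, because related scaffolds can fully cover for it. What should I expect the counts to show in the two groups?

If related scaffolds fully cover for S-SCAM, its removal contributes no change in synapse density. Any difference must then come from something else that distinguishes the two groups.

Both receive calcium phosphate, express GFP and process a hairpin for a week. Transfection stress and competition for the microRNA machinery should therefore largely cancel, provided that the two hairpins are expressed and processed similarly. With sparse transfection, both also receive their inputs mainly from untransfected neurons. Counting over a fixed 25 μm removes the direct effect of total dendrite length, so only a marked change in dendrite health or calibre would be expected to distort the comparison.

Sequence-specific off-target silencing is the error that need not cancel. If the mismatches alter the seed region, roughly guide positions 2 to 8, each hairpin represses a different set of unintended transcripts. If the seed is preserved, much of that repression is shared. Hairpins can reduce synapse numbers by this route, so the concern is real. However, most seed-mediated repression is modest, and it would have to affect genes that limit synapse formation enough to shift density by roughly 20% or more to stand out in three cultures. Nothing given suggests that this particular hairpin does so, which makes it a possible outcome rather than the expected one.

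The prediction is therefore similar Bassoon, PSD95 and colocalised puncta counts in both groups, with a knockdown-to-control ratio near 1 and no consistent direction across cultures. Absolute counts will be fairly low and variable at day 9, when synapses are still forming. Confirming S-SCAM loss in GFP-positive cells will make that null result interpretable. If a clear reduction appears instead, it should be tested by rescue with shRNA-resistant S-SCAM or with an independent hairpin before being taken as evidence against redundancy.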